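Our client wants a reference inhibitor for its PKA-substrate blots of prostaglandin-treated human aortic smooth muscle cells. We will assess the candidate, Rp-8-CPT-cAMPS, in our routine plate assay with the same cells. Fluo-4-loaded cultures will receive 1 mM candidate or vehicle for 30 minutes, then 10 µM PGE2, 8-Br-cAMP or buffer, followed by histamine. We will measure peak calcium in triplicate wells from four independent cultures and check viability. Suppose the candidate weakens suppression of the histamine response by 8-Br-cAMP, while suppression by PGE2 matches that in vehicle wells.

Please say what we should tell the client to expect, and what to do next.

The unchanged PGE2 response invites the verdict that the candidate will fail on the client's blots, but the calcium assay cannot support that. PGE2 acts on its receptors at nanomolar concentrations, so 10 µM may be a hundred to a thousand times what is needed to suppress the histamine response. If a small fraction of the available PKA activity suffices for full suppression, the inhibitor could remove most of that activity without moving the calcium peak. A substrate blot samples many phosphorylation sites, and many of them could fade under the same conditions.

Inactive compound or failed entry is unlikely, given that it weakens the effect of 8-Br-cAMP. Toxicity or interference with Fluo-4 should show in the viability and buffer wells, and would hardly single out one agonist. The difference fits competition, since 8-Br-cAMP enters slowly, whereas receptor stimulation can generate high cAMP concentrations close to the relevant kinase. Even with 1 mM antagonist outside, the smaller amount inside could lose that local contest. A PKA-independent action of PGE2 remains possible, but this result does not establish one, and it would not disqualify the compound for blots.

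The real risk for the client is that strong prostaglandin stimulation also outcompetes the inhibitor across the rest of the cell. More calcium replicates would not settle that, because they would repeat a probably saturated measurement of a different endpoint.

Tell the client that the candidate appears active in these cells and will probably reduce prostaglandin-induced substrate phosphorylation, though perhaps only partly and unevenly across bands. Before calling it a reference inhibitor, run their PKA-substrate blot after the same 30-minute pretreatment with candidate or vehicle, using buffer and PGE2 from 1 nM to 10 µM, including their working dose and stimulation time. Recommend it if the induced bands fall reproducibly under their conditions, whatever the calcium peak does.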